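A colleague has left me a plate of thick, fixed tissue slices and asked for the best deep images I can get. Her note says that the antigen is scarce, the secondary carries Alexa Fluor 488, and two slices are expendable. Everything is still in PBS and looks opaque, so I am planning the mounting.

Keeping the iohexol concentration down matters most. Her dye is a xanthene, so it gets dimmer as iohexol increases, which makes standard RIMS, at about 80-88% w/v, a poor default. I will use OPTIClear at pH 7-8, where 25% thiodiethanol and 20% N-methylglucamine allow index matching with just 32% iohexol, all w/v. That only lessens the loss, and I cannot predict by how much. I will give each medium one spare, divide its background-subtracted surface signal by its earlier PBS value, and confirm that the brighter one images deeply enough.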